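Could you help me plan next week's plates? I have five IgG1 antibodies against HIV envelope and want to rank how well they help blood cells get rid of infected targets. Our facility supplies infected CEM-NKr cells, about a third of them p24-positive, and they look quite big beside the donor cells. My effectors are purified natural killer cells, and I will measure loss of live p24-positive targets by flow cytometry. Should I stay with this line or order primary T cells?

Stay with CEM-NKr. Its size becomes a concern when monocytes must engulf it whole. In that setting active antibodies can appear inert, and smaller primary CD4+ T cells are the safer choice. Even there, laboratories report differing results, so compare the two targets yourself if you ever measure engulfment. Your effectors are natural killer cells, which kill through contact and never need to enclose anything. An ordinary cytotoxicity assay is appropriate.

1. Check target viability and the p24-positive fraction on the day. Label the targets with a fixable tracking dye and wash them, working under your usual containment rules.

2. Dispense equal numbers into replicate wells and add serial dilutions of each antibody. Allow about 30 minutes for binding.

3. Include an irrelevant IgG1 at matching concentrations, a known active antibody, targets alone, and targets with effectors but no antibody.

4. Add the natural killer cells. Five to ten per target for four to six hours at 37°C is a reasonable starting point, which you can refine in a pilot. Test all five antibodies with the same donor's cells.

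5. Wash, apply a fixable viability stain, fix, permeabilize and stain p24.

6. Gate on single, live, dye-positive targets. Use uninfected cells to place the p24 boundary.

7. Calculate percent elimination as 100 × (P0 − P1) / P0. Here P0 is the percentage of targets that are p24-positive with effectors but no antibody, and P1 is that percentage with effectors and test antibody.

8. Plot elimination against concentration, confirm that the irrelevant IgG1 stays near zero, and rank the curves. Repeat with additional donors, since their cells vary in activity.

If the known active antibody works, you can read a flat curve as no detectable killing under these conditions. If it fails, look at effector health and antibody binding first. The size of your targets gives you no reason to replace them.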